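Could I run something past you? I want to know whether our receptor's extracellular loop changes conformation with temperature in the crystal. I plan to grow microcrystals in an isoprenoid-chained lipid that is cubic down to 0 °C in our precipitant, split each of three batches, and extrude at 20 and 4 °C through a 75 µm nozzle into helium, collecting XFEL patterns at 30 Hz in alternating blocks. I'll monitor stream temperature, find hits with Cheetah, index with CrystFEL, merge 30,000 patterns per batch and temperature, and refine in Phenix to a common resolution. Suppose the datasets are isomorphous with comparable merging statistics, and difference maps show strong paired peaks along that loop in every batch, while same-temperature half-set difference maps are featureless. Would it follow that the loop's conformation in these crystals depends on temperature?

My first thought is about what else changes when you cool the stream. An ordinary monoolein host could turn lamellar or crystallise at 4 °C and stress the crystals, but your lipid stays cubic in this precipitant. Evaporation could chill the stream below its set point, although that is mainly a vacuum problem, and you are extruding into helium and monitoring the stream itself.

Helium also dries things, probably faster at 20 °C, and dehydration can move an exposed loop. However, a 75 µm column spends little time in the gas before reaching the beam, and appreciable water loss from the crystals would usually alter the unit cell. Your isomorphous datasets argue against that. Colder lipid may need more extrusion pressure, but that pressure is released at the nozzle exit, and lasting shear damage should show in the cell or merging statistics.

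Next I wonder about the X-rays, especially if a disulfide anchors the loop. Femtosecond pulses largely outrun atomic rearrangement, and normal extrusion speeds supply fresh material at 30 Hz. Any remaining damage should be similar at both temperatures. Alternating blocks handle beam and detector drift, while splitting batches removes differences in growth history. Featureless half-set maps make noise an unlikely explanation, and paired peaks recurring along one loop look like displaced atoms, whereas scaling errors would be more widespread.

Cooling can also shift buffer pH and lipid packing, and either could influence the loop. Those are routes by which temperature acts within these crystals, so they would matter to a claim about intrinsic thermal sensing or behaviour in cells. Your claim is narrower and survives both.

Yes, I think it would follow, and I would go ahead as planned. With the results you describe, the risk of a delivery or processing artefact looks low, and I would be quite confident that the loop's conformation in these crystals depends on temperature.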